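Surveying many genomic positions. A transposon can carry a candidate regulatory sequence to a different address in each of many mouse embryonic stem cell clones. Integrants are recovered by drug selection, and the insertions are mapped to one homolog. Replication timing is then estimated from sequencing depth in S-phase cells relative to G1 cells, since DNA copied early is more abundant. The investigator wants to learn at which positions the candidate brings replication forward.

Every integrant also carries an active marker, which should be expressed from sequence-verified human PGK. The familiar mouse version can itself hasten replication of late chromatin, probably through transcriptional elongation, and read depth cannot separate that effect from the candidate's. Human PGK is neutral at most positions when it makes a short, terminated transcript. It can lose that neutrality when it drives a long gene, so flag insertions facing into one. Because exceptions occur and no universally safe length is known, confirm important hits against the marker alone at the same position.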